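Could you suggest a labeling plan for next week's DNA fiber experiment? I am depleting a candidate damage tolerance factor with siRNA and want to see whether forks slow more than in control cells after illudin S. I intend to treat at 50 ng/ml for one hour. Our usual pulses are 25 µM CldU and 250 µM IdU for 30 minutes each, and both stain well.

Give CldU before the drug, and wash. After treatment, wash again and leave the cells for about three hours without drug or label before adding IdU. Illudin S needs activation, and its effect builds for hours after removal, so immediate labeling could make your knockdown look normal.

The wait matters more than keeping the colors joined. Measure them separately, divide median IdU length by median CldU length, and compare with identically timed vehicle controls. Three hours is not a proven optimum, so pilot zero, one and three hours with known tolerance-deficient cells.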